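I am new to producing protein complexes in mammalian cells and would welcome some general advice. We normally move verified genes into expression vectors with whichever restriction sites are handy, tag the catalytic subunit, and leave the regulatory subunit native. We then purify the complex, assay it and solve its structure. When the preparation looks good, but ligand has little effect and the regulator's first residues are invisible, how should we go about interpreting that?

Such data can arise from a mobile terminus, from weakened ligand binding, or from a protein that never had those residues. Handy restriction sites often bring along upstream bases, which may move initiation to an early internal methionine. The shortened regulator can predominate and still copurify and give a good structure, so sample quality will not warn you.

Find any early in-frame methionines and multiply the number of preceding residues by 0.11 kDa to predict the loss. Remove inherited upstream bases routinely, leaving the cloning site, a Kozak element and the native coding region. Do not alter the second residue or tag that end. Make a companion construct that starts at the internal methionine, and sequence both from promoter through downstream junction.

On a gel resolving 1–2 kDa, your purified regulator should run as one band above its companion. Take ambiguous bands to mass spectrometry. Compare specific activity and ligand titrations for both complexes and the free enzyme. If all three behave alike, examine the construct first.

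The supporting evidence is slim and many leaders are harmless, but removal costs little.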